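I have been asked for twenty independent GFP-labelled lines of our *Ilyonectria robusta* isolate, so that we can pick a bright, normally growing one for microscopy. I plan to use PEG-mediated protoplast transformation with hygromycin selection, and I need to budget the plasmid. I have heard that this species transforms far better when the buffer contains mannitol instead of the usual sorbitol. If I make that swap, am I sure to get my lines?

It is the right choice, although I cannot promise a yield, since the advantage rests on one isolate of this species and ours may differ. At 200 g/L, mannitol gives roughly 10–40 transformants per 10 µg of plasmid, while sorbitol or sucrose gives few or none. The gain over sorbitol probably belongs to the sugar itself, as their molarities match.

My STC buffer will contain 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0) per litre. I must dissolve the PEG4000 in that same buffer at 40%, because even mannitol yields almost nothing with 20% or 60% PEG. Recovery will be in TB3, with 3 g yeast extract, 3 g acid-hydrolyzed casein and 220 g mannitol per litre.

At the low end, twenty colonies would take two reactions, and I want spares in case some do not fluoresce. I will budget 40 µg for four mannitol reactions, add a no-DNA control, and count the colonies before booking the microscope.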